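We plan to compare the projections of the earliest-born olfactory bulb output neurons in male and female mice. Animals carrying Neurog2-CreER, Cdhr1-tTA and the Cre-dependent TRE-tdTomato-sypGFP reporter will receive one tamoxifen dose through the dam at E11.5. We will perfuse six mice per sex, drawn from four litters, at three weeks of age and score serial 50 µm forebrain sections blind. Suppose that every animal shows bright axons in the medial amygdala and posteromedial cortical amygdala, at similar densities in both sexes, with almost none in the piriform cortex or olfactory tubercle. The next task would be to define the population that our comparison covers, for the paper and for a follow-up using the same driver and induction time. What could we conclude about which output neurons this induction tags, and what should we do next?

The tempting reading is that E11.5 induction selectively tags accessory bulb mitral cells. They project to the medial and posteromedial cortical amygdala, whereas main bulb output would fill the piriform cortex and tubercle. Accessory cells also tend to be born early. But their birthdates overlap those of main bulb mitral cells, many of which are generated around E11.5, so such clean selectivity should give us pause.

Could we have missed main bulb axons? They are well established by three weeks, and serial sections would hardly miss the piriform cortex. An oddly timed pregnancy would not explain agreement across four litters, and blind scoring guards the sex comparison.

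What we see, though, requires both Cre recombination and tTA-driven expression from the TRE reporter. Native Cdhr1 is expressed in output neurons of both bulbs, but we haven't shown that this tTA and reporter combination works equally in both. If it favors the accessory bulb, main bulb cells could be recombined yet dark in every animal. Counting red cell bodies in our existing bulbs would locate the visible population, but could not reveal those cells. A follow-up using the same driver with another reporter or effector might then recruit them unexpectedly.

So we could conclude that the visible projections are predominantly of the accessory type and look similar between sexes. We couldn't yet say that the induction tags only those neurons, or that they represent all the earliest-born output cells.

Our next step should be to cross Neurog2-CreER to a broadly expressed, tTA-independent Cre reporter such as Ai14, give the same E11.5 dose, and count labeled output neurons in the main and accessory bulbs alongside our existing material. We should expect main bulb mitral cells to appear too, with moderate confidence, since reporters also differ in how readily they recombine. Until then, we should define our population by the full three-transgene combination.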